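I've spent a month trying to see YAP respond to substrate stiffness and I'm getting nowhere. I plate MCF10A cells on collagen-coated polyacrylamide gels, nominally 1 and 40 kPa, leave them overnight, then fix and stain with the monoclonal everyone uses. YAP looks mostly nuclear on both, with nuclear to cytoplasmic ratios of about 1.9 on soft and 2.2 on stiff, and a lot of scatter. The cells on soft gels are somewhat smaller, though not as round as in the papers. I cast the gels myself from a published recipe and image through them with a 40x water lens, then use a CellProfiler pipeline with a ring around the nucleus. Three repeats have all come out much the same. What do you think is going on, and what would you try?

My best bet is that your soft gels don't feel like 1 kPa to the cells. MCF10A on a truly soft gel should be small and round, so their spreading suggests YAP is correctly reporting the surface they have. I'd check these in order.

1. The gel may be too stiff or too thin. Recipes transfer imperfectly, and cells sense the glass through gels thinner than about 20 microns. Measure thickness by focusing from glass to surface, aim for about 100 microns, and get the modulus checked by indentation. Add a gel of 0.2 to 0.5 kPa, since 1 kPa can already be near the transition.

2. The collagen may be forming its own stiff layer. Heavy coats or neutralized collagen can make fibrils that support spreading. Try 10 to 50 micrograms per ml, coupled cold and rinsed well, or compare fibronectin.

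3. Medium and density may be compressing the difference. EGF and serum promote nuclear YAP, while crowding lowers it on stiff gels and adds scatter. Seed about 2,000 to 5,000 cells per square centimeter, analyze isolated cells, and compare full medium with overnight low serum without EGF.

4. The measurement may be blurring the result. A ring that falls outside a small cell inflates the ratio, so restrict it to a phalloidin cell mask, subtract background and use a confocal plane through the nucleus. Inverting the gel onto a coverslip avoids imaging through it.

The quickest way to separate these is one run with your gels, a bought soft gel, and glass carrying sparse cells, dense cells, and cells given about 0.5 micromolar latrunculin A for an hour. The last two should give ratios near or below 1. If they don't, fix the staining or analysis first. If they do and only the bought gel lowers YAP, your casting or coating is responsible, and you can carry on with bought gels. If both soft gels fail, go softer and reduce the growth factors.

Meanwhile, plot ratio against cell area in your existing images. If both stiffnesses fall on one rising curve, excess spreading is the likely explanation.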